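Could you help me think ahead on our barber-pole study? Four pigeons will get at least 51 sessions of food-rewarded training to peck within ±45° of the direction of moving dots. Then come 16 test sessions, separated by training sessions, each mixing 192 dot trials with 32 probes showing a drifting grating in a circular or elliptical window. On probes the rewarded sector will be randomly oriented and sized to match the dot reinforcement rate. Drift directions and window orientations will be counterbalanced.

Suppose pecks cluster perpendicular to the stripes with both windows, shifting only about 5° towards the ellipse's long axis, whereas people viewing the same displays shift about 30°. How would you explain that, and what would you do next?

A drifting grating specifies only the motion perpendicular to its stripes. People resolve the ambiguity partly by giving weight to the stripe endings, which travel along the window's edge and pull perceived motion towards its long axis. A 5° shift against 30° suggests that pigeons give those endings much less weight.

The display was developed for people, however, who view it from a distance and take in its whole outline. A pigeon at pecking range may see it roughly five to ten times larger in visual angle and attend to a patch of the interior. To explain the difference, this would have to remove about five-sixths of the effect. Some weakening is plausible, but pigeons have wide visual fields and the edges remain visible, so size alone is a less likely explanation. It is nevertheless the most useful control.

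The task also assumes that a response learned with dots transfers to gratings. Failed transfer would produce scattered or stereotyped pecks, whereas these follow the perpendicular drift across counterbalanced directions. Random probe rewards cannot systematically teach that response, and the broad ±45° training sector should add scatter without compressing a 30° mean shift to 5°. Comparing early and late probes would reveal any change with experience.

The likeliest explanation is therefore a real difference in motion integration under these conditions: pigeons rely mainly on local motion perpendicular to contours, with little contribution from line endings. The next step is to repeat the probes with smaller, more elongated windows, measuring head distance and testing people at matched visual angle and spatial frequency. A shift that stays small would confirm this reading, while one that grows substantially would indicate a difference in the spatial range of integration. Plaids for which the vector average and the intersection of constraints predict different directions would then show how the birds combine motion signals.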